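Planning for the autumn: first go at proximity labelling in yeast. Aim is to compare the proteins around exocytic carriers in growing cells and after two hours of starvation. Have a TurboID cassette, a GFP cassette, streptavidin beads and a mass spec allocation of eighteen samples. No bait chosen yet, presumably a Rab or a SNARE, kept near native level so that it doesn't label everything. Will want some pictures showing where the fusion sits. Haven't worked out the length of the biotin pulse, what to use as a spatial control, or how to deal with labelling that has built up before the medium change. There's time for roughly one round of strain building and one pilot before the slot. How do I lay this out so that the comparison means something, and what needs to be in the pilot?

I'd tag Sec4 N-terminally with GFP-TurboID, as an integrated extra copy under its own promoter, alongside expression-matched cytosolic GFP-TurboID. If you prefer a SNARE, choose Snc2: at low expression it stays punctate in acetate starvation, while Snc1 goes diffuse. In other media, compare both.

Yeast TurboID labels continuously, so measure the carryover: two strains in triplicate, each harvested before the switch without a pulse, fed plus pulse, and starved plus pulse, makes eighteen. Compare bait with control within each condition, then against baseline.

In the pilot:

- Grow in low biotin, check growth, and blot 0, 10, 30 and 60 minute pulses of 50 µM biotin.
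- Confirm that starved labelling rises above baseline, since TurboID needs ATP. Otherwise, use crosslinked GFP pulldowns.
- Image live in the respective media, expecting Sec4 at bud tips and necks when fed. Check whether starved puncta are Golgi using red-tagged Drs2 or Tlg2, since peripheral markers can detach.
- Test capture of Sec2 or exocyst subunits.

Harvest into TCA, since washing starves fed cells and free biotin needs removing.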